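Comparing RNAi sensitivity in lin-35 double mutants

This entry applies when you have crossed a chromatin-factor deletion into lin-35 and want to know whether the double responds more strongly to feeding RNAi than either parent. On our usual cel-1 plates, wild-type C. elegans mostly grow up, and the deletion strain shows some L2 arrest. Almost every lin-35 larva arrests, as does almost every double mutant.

Counts like these probably arise because larvae arrest once knockdown passes a threshold, and further knockdown adds nothing to the score. Since cel-1 works poorly in wild type, lin-35 may only just cross that threshold. Replacing a third of the culture with empty-vector bacteria can remove nearly all its arrest. A series of 100%, 50%, 25% and 10% can therefore skip the whole transition in its first step.

1. **Match the densities of the RNAi and vector cultures.** Volumes then reflect the proportions of bacteria.

2. **Prepare 100%, 85%, 75%, 67% and 50% RNAi culture.** This spacing matters most, because the useful window may be narrow. The fraction is RNAi volume divided by total volume, so 400 µL plus 200 µL of vector gives 67%, your first candidate.

3. **Titrate on lin-35.** The more sensitive parent sets the baseline to exceed. Include the double if plates allow.

4. **Choose the strongest mixture giving roughly 5–20% arrest.** You are seeking only an increase, so a half-maximal baseline is unnecessary.

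5. **If arrest collapses between neighboring mixtures, try the weaker on the double or test between them.** The double may still respond there. Go below 50% only if lin-35 arrest stays high.

6. **Compare the double with both parents on one plate batch.** Small dose differences matter on a steep curve. Adjust the dose if all strains are near zero or all near 100%.

7. **Include vector-only plates for every genotype and avoid high temperatures.** Many synMuv B mutants arrest in the heat without RNAi.

8. **Confirm with an inherently weak clone such as myo-2.** This checks that the effect extends beyond cel-1. Enhancement beyond both parents supports separate pathways only if both alleles are null.

Evidence for this window is thin, and strain or induction conditions may move it, so always run the pilot. Keep wide series for potent clones that fully affect wild type.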